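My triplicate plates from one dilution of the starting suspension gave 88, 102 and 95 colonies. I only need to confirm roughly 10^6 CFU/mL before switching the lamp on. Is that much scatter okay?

Yes, that scatter is fine. Your mean is 95 with a standard deviation of 7, and random sampling alone would give a standard deviation of about 10 (the square root of the count). All three plates are also comfortably within the usual range of 30 to 300 colonies, so there is nothing to repeat.

To confirm the concentration, divide 95 by the volume plated in mL and multiply by the dilution factor. For example, 100 µL of a 1,000-fold dilution gives 9.5 × 10^5 CFU/mL, which is right on target. If your numbers work out similarly, go ahead and switch the lamp on.

Do plate a time-zero sample from the run itself and calculate log reductions from that, since these colonies describe the suspension as it was when you plated it.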